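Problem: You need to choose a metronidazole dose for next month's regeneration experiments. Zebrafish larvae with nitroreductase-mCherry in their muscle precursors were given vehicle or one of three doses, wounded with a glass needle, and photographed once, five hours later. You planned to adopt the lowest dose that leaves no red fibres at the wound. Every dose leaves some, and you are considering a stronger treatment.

Cause: Precursors killed by metronidazole release mCherry, and freshly injured fibres appear to take it up for a short time. A dose that works well can therefore produce red fibres with no fusion at all. Vehicle and unwounded controls will not show this, since ablation and injury are both required.

Remedy: Do not raise the dose on this evidence. Record wound-confined red fibres as probable uptake, noting that one photograph cannot exclude earlier labelling. They establish neither survival nor regeneration.

Repeat the titration with wounded and unwounded myotomes in every group. Take stacks at fixed settings before wounding, a few hours afterwards and daily for three days. Set aside fibres that were already red and those that redden early and fade, which also checks the uptake explanation. Count only lasting label arriving when it does in vehicle larvae, usually from one to two days.

Choose the lowest tolerated dose that greatly reduces both this count and the number of intact mononucleate precursors. Omit fast-moving, debris-filled phagocytes, report your exclusions, and use an independent reporter to find survivors the transgene misses.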